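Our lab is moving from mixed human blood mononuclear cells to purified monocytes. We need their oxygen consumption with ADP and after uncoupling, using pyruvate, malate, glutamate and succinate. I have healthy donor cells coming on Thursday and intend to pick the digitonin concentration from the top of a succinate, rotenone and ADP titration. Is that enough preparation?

Treat that concentration as a ceiling. In mixed mononuclear cells, the response is biphasic and peaks too late: uncoupled capacity (E) suffers first, followed at higher doses by ADP-supported capacity (P). Too little detergent underestimates P.

Run your entire assay at several lower concentrations, one per chamber, avoiding oligomycin and uncoupler overshoot. Select the one where E approximately matches P and both are near their best.

Evidence is sparse, and equality may not hold in purified monocytes. If E still exceeds P once P has plateaued across doses, leave that difference alone.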